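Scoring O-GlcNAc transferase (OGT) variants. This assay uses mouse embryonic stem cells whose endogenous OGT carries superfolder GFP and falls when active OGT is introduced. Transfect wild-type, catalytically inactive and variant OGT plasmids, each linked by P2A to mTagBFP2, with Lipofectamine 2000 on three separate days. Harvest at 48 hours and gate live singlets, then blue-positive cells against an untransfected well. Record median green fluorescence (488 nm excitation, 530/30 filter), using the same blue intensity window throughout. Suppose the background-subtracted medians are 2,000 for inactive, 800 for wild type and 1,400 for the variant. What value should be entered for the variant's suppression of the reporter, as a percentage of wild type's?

Let's first decide what counts as zero suppression. The inactive construct is our reference, because those cells have had the lipid, the DNA, the blue protein and extra OGT protein, without the added catalysis. Wild type takes us from 2,000 to 800, a drop of 1,200. The variant takes us to 1,400, a drop of 600.

Could transfection or the marker move green independently of OGT activity? Lipofection can alter autofluorescence and cell growth, so we might be misled if we used untransfected cells as our baseline. Here they only set the blue gate. Any additive shift shared by the three constructs cancels when we take differences, and any shared multiplicative effect cancels when we take the ratio. Spillover should be small anyway, because mTagBFP2 is barely excited at 488 nm, and our common blue window keeps it similar. To move the score by ten percentage points, we would need an artefact of about 120 units specific to the variant. Nothing in this design suggests one.

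Could the variant simply have been delivered less well? We are scoring only blue cells, so untransfected cells do not dilute the median, and P2A ties blue to translation of the introduced OGT. Matching the blue window therefore gives us approximately matched synthesis. The variant protein could still be less stable, or the feedback response could be nonlinear, but those possibilities concern how we explain the suppression. They do not alter how much suppression we measured.

So we calculate 100 × (2,000 − 1,400)/(2,000 − 800) and enter 50%. The variant suppresses the reporter by 30% against wild type's 60%, both relative to inactive OGT. We should label the entry as reporter suppression relative to wild type, since it need not mean exactly half the catalytic rate.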